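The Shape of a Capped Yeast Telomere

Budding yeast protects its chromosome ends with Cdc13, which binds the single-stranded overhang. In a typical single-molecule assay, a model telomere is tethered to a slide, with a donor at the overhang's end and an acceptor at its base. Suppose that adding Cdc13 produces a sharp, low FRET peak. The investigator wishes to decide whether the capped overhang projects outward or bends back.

The usual response is to fit the peak and declare the overhang extended. However, a tip that bends toward another part of the duplex can also give low transfer. Test this by preparing matched substrates with the acceptor zero, about four, and about eight base pairs from the junction. Record bare and bound baselines for each, then compare excursions in individual trajectories. A shift of four or five pairs puts the dye almost on the opposite helical face, so the response may change sharply. Deeper placement is not always better; choose the widest reproducible range.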